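A sign that the machinery is present will overstate success whenever the job demands something more. I have been reading about algae kept long in darkness. Their fluorescence ratio, Fv/Fm, can look healthy when photosynthetic electron transport is undetectable, because it reports the potential efficiency of the remaining apparatus without asking it to sustain any work.

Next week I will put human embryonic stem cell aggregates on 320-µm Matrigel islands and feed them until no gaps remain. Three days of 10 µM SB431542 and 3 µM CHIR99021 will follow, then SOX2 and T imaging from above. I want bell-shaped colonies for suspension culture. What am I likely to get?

My overhead pictures would be like that ratio. A SOX2 center and T border show that the cell types exist, but never test whether they can raise a bell. I could easily count a whole plate as successful.

And I have a particular reason to expect otherwise: gap-free islands mostly turn into domes under this induction, usually with that very pattern. Disturbed tissue forces are a possible explanation, still unproven.

So I will stop waiting for the gaps to close. Treatment will begin once most islands are half covered or somewhat more, with matrix still showing. On day three I will take confocal side views, and detach only colonies with a distinct protrusion standing on a flat base.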